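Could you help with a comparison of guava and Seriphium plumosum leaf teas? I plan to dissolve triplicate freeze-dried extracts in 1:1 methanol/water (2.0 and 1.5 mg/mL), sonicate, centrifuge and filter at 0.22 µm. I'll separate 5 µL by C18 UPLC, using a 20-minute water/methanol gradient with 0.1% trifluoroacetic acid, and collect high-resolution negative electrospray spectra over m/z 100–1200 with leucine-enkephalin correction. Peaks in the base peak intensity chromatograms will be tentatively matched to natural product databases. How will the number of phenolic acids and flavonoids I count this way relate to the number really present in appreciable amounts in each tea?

To be counted, a compound must dissolve, pass the filter, elute, form an ion and stand out in the chromatogram. Most tea phenolic acids and flavonoid glycosides dissolve well in 50% methanol. Some poorly soluble aglycones may remain in the pellet or on the filter, and very polar acids may elute near the void, but these losses should affect a minority.

The larger loss comes in the source. Trifluoroacetic acid at 0.1% is about 13 mM, whereas a constituent making up 1% of the extract is injected at roughly 50 µM and then diluted on the column. This strong acid keeps phenolics protonated, while trifluoroacetate takes most of the available negative charge. Much of each analyte therefore never becomes a detectable ion, and some appears as a trifluoroacetate adduct, 114 Da above the expected deprotonated molecule, which a database search may miss or misassign. Signal losses of roughly tenfold or more are plausible, varying by compound.

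The surviving ions must then compete with background. Ordinary contaminants give a few peaks that a blank would expose, but trifluoroacetate at m/z 113 and its clusters at 227 and 249 will be intense throughout the run and lie within the scan range. A base peak chromatogram plots only the strongest ion at each moment, so any analyte weaker than these produces no peak. Leucine-enkephalin corrects mass accuracy but cannot restore signal.

The count will most likely fall well below the number really present in appreciable amounts, with only the most abundant, readily ionised compounds showing and possibly very few of those. The shortfall need not be equal between teas, so the comparison will also be unreliable. Replace the trifluoroacetic acid with 0.1% formic acid, flush the system thoroughly, match the extract concentrations, and count blank-subtracted extracted-ion features, grouping adducts and fragments and checking against UV traces and a few standards.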